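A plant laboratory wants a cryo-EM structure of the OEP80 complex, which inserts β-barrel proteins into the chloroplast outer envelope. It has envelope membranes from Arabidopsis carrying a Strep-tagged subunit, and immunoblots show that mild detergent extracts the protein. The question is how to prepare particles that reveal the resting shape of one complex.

The usual approach is to purify in salt, glycerol and detergent, then discard any dimers. That wastes scarce protein, yet keeping them risks mistaking a shape imposed by pairing for the resting state.

Consider where the particles come from. A membrane holds complexes in one orientation. Extraction lets them tumble, so exposed barrel edges can meet, even upside down. Protection should therefore begin at extraction, especially since existing pairs may not separate.

It follows that you need an additive that weakens stray contacts while sparing subunit interfaces. Arginine probably acts this way. Include 200 mM before adding detergent, readjust to pH 8.0, and maintain it through cold affinity washing and elution. Then omit it during size exclusion.

Stray contacts also drive aggregation, which suggests how to find alternatives. Heat purified protein with candidates from 20 to 95 °C at 1 °C per minute, following unfolding and aggregation against buffer and water controls.

Stability cannot establish copy number, however, and transfer from the fungal mitochondrial machinery is uncertain. Extract with and without each candidate, compare the final concentrates by blue-native PAGE, and choose the lowest dose giving mostly single, intact complexes.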